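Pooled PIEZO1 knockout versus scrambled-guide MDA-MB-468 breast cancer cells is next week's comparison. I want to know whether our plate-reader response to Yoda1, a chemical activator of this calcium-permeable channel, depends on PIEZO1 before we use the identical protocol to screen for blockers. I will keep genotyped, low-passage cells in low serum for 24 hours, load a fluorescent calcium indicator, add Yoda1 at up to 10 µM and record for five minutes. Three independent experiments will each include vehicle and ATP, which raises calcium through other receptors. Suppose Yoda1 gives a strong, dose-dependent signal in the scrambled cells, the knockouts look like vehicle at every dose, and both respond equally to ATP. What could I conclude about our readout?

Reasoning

A fluorescence rise after adding Yoda1 could in principle come from the compound itself, its solvent or nonspecific membrane damage, particularly since it is poorly soluble at higher concentrations. But none of those requires PIEZO1, so each should appear in the knockouts too. If the knockouts match vehicle at every dose, those routes contribute nothing detectable up to 10 µM.

The knockouts might instead be silent because they are unhealthy after low serum, fewer in number or poorly loaded with dye. Equal ATP responses argue strongly against that, since they require living cells with working indicator and intact calcium signalling. ATP acts largely through store release, so it does not test every feature of calcium entry, but a general defect that erased a strong Yoda1 response while leaving ATP untouched seems remote to me.

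Pooling raises the question of unedited cells. Any that retained the channel would add signal to the knockout wells and shrink the difference, so they could not manufacture a complete loss. Pooling also avoids the quirks of a single clone. An off-target edit would have to occur in nearly all the cells and selectively abolish the response to a known PIEZO1 activator, which is far less plausible than the genotyped edit being responsible.

Over five minutes, the initial influx could also be amplified by stores or other channels. That would affect the size and shape of the trace, but the whole response would still depend on PIEZO1 to start it, and dependence is what you are asking about. Because the screen uses the identical protocol, the answer needs no extrapolation to other conditions.

Given those results in three independent experiments, I would conclude with high confidence that your Yoda1 readout depends on PIEZO1 in these cells, over this dose range and recording window. Go ahead with the comparison as planned.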